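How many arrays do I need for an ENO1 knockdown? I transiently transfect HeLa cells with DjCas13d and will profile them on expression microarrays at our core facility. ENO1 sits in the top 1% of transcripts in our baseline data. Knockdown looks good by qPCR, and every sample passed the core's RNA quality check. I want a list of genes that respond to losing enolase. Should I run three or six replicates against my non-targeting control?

Change the enzyme before buying more arrays. Binding its target switches Cas13d on to cut other RNAs, and a transcript as plentiful as ENO1 switches on a lot of it. DjCas13d can then push hundreds of genes up or down while the rRNA passes inspection. This happens inside the cells, so arrays will record it just as sequencing would. Your non-targeting control leaves the enzyme idle and cannot cancel the effect. Six replicates would only make the artifact more significant.

Move your spacers to hfCas13d, which usually depletes about as well and disturbs far fewer genes. If knockdown falls short, try new guides.

Not every lab finds this ranking, so test it first. Co-transfect an untargeted fluorescent reporter, and at 24 to 48 hours divide its signal with the ENO1 guide by its signal with the non-targeting guide, for each enzyme. A ratio repeatedly under one suggests collateral cutting, though a normal ratio is no guarantee. Then spend your arrays on hfCas13d with both guides, and confirm important hits by siRNA.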